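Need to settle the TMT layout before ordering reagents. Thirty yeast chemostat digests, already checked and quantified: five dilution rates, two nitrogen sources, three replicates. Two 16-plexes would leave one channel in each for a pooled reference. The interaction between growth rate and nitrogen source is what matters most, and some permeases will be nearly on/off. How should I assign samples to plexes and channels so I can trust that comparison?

I would put all ten conditions in both plexes, splitting each triplicate two and one, with the nitrogen sources always paired. Plex A gets two replicates of both sources at rates 1 and 4, and plex B gets two of both at rates 2 and 5. At rate 3, put one pair in each, then split the remaining pair between them. That gives 15 samples per plex, with the only nitrogen imbalance at the middle rate, where it least affects the slopes.

Make the reference from equal amounts of all thirty digests, label it with 126 in one batch and split it. Isotope impurities mainly leak into channels 1 Da away in the same N or C series, so put one nitrogen source in N channels and the other in C channels. The source with eight samples takes the N series, which automatically swaps them between plexes. Randomise rates within each series and apply the lot's impurity corrections.

Fit nitrogen source, rate and their interaction, with plex as a block. Fractionate and use SPS-MS3 if available, because co-isolation compresses large ratios and can distort interactions. With MS2, use a 0.7 m/z window and filter on precursor purity.

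Treat on/off permease ratios as lower bounds, and keep some unlabelled digest to confirm the important ones by PRM.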